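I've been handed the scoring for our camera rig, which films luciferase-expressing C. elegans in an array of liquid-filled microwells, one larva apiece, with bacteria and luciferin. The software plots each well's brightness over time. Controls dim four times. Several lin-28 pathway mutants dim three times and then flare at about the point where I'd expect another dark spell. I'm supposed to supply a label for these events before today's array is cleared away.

I need to save that array. "Burst vulva" is tempting, but a flare replacing a dark spell could be a living worm stuck shedding its pharyngeal cuticle. Using a camera doesn't change that. Our agar stocks won't settle it, since the trouble may appear only in liquid. I'll retrieve flaring and normal mutants, note their positions, and check under Nomarski optics for cuticle hanging from the mouth plug versus tissue spilling from the vulva. The association rests on endpoint microscopy of one genotype, so my labels must wait until I've seen these heads.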